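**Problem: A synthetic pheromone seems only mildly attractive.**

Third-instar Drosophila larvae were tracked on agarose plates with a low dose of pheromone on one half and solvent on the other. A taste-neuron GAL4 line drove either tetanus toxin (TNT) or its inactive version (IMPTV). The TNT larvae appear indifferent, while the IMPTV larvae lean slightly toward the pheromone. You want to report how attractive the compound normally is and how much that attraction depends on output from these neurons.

**Possible cause:** This pattern can arise when expressing IMPTV removes some attraction and synaptic block removes the rest. Although IMPTV cannot cleave synaptobrevin, larvae expressing it can score between non-expressing and silenced animals. The mechanism is unproven.

**Remedy:**

1. Most importantly, add larvae expressing neither toxin. Cross UAS-TNT to the driver's empty landing-site stock.
2. Test them alongside both existing genotypes in matched backgrounds, including driver-only larvae to check GAL4 effects.
3. Score each plate as (time on pheromone − time on solvent)/total time.
4. Call the non-expressing, IMPTV and TNT means B, I and T. Obtain Tukey confidence intervals for all three differences.

**Interpretation:** Report B as normal attraction. B − T is the total deficit, B − I is the loss without cleavage, and I − T is the additional loss from silencing, assuming comparable expression. If I is low, test UAS-IMPTV without the driver for insertion, leak or background effects.

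**If you cannot repeat the assay:** State that normal attraction is unmeasured and may exceed I. Do not call the pheromone weak.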